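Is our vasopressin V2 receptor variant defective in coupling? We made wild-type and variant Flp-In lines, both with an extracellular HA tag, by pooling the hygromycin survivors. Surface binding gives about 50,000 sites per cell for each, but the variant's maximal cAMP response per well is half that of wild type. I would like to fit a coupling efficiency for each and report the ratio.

Both lines are uncloned pools, so equal binding need not mean equal numbers of expressing cells. Flp-In expression can span undetectable to very high, depending on the construct. If half the variant cells carry 100,000 receptors and the rest none, saturable signalling could halve the response despite normal coupling.

Measure surface HA by flow cytometry against parental cells. Scale each pool's background-corrected intensities to average 50,000, then fit coupling by summing predicted single-cell responses. Until then, fit narrow and broad distributions with 0–50% negatives, and report a defect only if it survives them all.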